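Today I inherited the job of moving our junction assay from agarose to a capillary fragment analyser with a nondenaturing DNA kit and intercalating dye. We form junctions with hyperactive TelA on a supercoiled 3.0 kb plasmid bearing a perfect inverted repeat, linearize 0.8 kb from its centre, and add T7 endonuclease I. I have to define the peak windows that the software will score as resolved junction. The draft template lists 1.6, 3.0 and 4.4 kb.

That template would probably miss most of the product. It assumes two opposing cuts and two arms per fragment. Junctions made this way mostly end up as lone arms, as if every strand were cleaved, even after a brief digest. This happens in the tube, so changing the detector will not alter it.

1. I will put the principal windows at the arm lengths, a = 0.8 kb and b = 2.2 kb. Dye signal roughly follows mass, so equimolar arms should give the smaller peak a little over a third of the larger one's signal.

2. I will retain the draft windows as secondary ones. The 3.0 kb window is a + b, while 1.6 and 4.4 kb are 2a and 2b, which indicate joining of like arms.

3. I will keep linearization after the TelA reaction, since negative supercoiling favours recombination. I still need a preparative gel to isolate each slow species for its own digest, or unreacted plasmid will swamp the 3.0 kb window. The slowest multimers may give somewhat more paired arms.

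4. Each run needs purified junction without nuclease, because normal telomere resolution puts fragments in both principal windows. It also needs digested unreacted linear plasmid to expose cutting of the site alone. I will credit arm peaks to junctions only when both controls are clean.

5. If anyone wants orientation, I will try lower enzyme doses and timed samples, since lone arms cannot supply it.

6. I will keep the arm windows for constructs with asymmetric centres. One changed position makes little difference, and three can go either way. Those constructs need digesting alongside the symmetric one with the same mutant and conditions.

I won't set a fixed ratio of single to paired arms as a pass criterion. The evidence is qualitative gel work from one lab, and neither symmetry nor overdigestion is established as the cause.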